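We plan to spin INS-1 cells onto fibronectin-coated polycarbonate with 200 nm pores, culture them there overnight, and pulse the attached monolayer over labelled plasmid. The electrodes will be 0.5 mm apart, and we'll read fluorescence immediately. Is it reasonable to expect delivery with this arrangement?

Whenever cells are placed by force, I ask whether they have time to stick, since contact alone may leave a leaky junction. Pulsed within minutes of spinning, INS-1 cells get little plasmid on bare, PVP-coated or even fibronectin-coated polycarbonate. Alumina helps greatly there, probably by speeding adhesion and sealing.

That difficulty concerns cells that have only just arrived. Yours will have had all night to attach and spread, and fibronectin is used successfully when cells are cultured on the membrane for hours.

So yes, delivery is a reasonable expectation, although the percentage will be particular to your setup. Keep the fibronectin, culture overnight, pulse as planned, and read the label against your usual unpulsed control.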